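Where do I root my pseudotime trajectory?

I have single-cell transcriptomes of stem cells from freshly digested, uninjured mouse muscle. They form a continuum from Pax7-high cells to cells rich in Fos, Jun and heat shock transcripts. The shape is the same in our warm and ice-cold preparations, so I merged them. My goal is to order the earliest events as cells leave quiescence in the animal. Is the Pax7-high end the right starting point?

Best answer: Any root will mislead you if the continuum formed in the tube. Chilled cells still transcribe stress genes and can add a response to cold itself, so two protocols can produce the same false trajectory. How large this effect is in cold-digested muscle is uncertain, but you can test it.

Run replicate digests containing 10 mM 4-thiouridine in the dark, keeping exposure to about 30 minutes. Include a digest without label to check background and effects on expression. Where practical, label intact animals equally long and homogenize the muscle, since naturally short-lived transcripts also label heavily.

Fix the cells in 80% methanol, incubate overnight with 10 mM iodoacetamide at room temperature, and quench with DTT. After sequencing, discard molecules carrying at least two T-to-C conversions at base quality 20 or higher. Rebuild the counts and trajectory with identical settings, and try other conversion cutoffs.

If the continuum collapses, you were probably ordering responses to isolation. If it holds, root it provisionally, remembering that some new molecules escape labeling.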